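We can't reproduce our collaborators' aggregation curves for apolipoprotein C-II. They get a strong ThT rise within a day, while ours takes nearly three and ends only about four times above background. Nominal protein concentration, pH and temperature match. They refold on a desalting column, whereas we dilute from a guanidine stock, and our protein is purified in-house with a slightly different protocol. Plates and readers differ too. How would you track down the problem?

I'd suspect residual guanidine first, since it can slow apoC-II assembly. Split one stock, desalt half into their buffer, dilute the other half, and run both at the same measured A280, ideally around 0.3 mg/mL. Include desalted protein with guanidine added back, and run their protein alongside.

- If adding guanidine reproduces the delay, switch to desalting.
- If only their protein is fast, check yours by intact mass for methionine oxidation or truncation, and consider lipid or detergent carryover. Repurify by reversed-phase HPLC or adopt their protocol.
- If everything is slow, match their salt, plate, fill volume and shaking.

Fourfold above background may just reflect your optics, so compare half-times and read some of their fibrils on your instrument. Confirm conversion by pelleting at 100,000 g for 30 minutes.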